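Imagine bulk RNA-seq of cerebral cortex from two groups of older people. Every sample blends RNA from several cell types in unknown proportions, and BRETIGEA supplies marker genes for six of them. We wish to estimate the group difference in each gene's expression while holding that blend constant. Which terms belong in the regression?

Most analysts would score all six types and enter them together. To see what that assumes, write a marker's centred expression as x = a + e, where a reflects its cell type's abundance and e is independent noise. Two equally noisy markers then have correlation

r = Var(a) / [Var(a) + Var(e)].

Thus r measures the share of variation that markers hold in common. In aged cortex it is about 0.4 to 0.8 for five types, but about 0.1 for oligodendrocyte progenitors (OPCs). Nearly constant abundance or poorly tracking markers could each produce that, and the ratio cannot distinguish them.

Two tests follow. Estimate r as the median pairwise Pearson correlation of each type's top 100 markers, alongside expression-matched random genes. Then, since weak sharing makes scores depend on the genes picked, correlate estimates across 100 random selections of 25 from each type's top 250.

This reasoning concerns the score's reliability, and any gain in differential expression from omitting it remains unmeasured. Use the other five terms, admitting OPCs only when r reaches roughly 0.4, well beyond random, with comparable stability.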